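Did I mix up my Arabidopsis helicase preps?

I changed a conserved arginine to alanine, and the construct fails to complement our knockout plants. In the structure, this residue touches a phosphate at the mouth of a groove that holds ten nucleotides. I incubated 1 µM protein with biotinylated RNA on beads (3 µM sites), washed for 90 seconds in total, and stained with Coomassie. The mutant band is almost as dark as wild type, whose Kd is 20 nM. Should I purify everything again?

Keep your preps for now, because a genuine mutant could easily give that gel. Conservation and failed complementation tell you that the arginine matters to the plant. Recovery on beads depends on the remaining contacts and your assay conditions.

Start with the structure. You removed one outer phosphate contact and left the rest of a long groove intact, so expect a normal or slightly lighter band. I would expect a large drop for a small interface, a buried or base-specific contact, multiple substitutions, misfolding or already marginal binding.

Next comes the most useful calculation. For total protein P and RNA sites R, the fraction of protein bound is

f = [S − sqrt(S² − 4PR)] / (2P), where S = P + R + Kd.

Your wild type comes out at 99%. A mutant with a Kd of 200 nM comes out at 91%. You would hardly see that tenfold loss with Coomassie.

Then account for washing. Without rebinding, the surviving fraction is exp(−koff × t), where koff is the dissociation rate and t is the wash time. If koff were 0.002 per second, your 90 seconds would leave 84%. Twice that rate would leave 70%, and ten times would leave 17%. A faint band needs a big acceleration, which moderate salt does not guarantee.

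Now normalize each band to its input. If they remain similar, report that binding persists. To compare affinities, titrate both proteins against trace RNA in a gel shift.

Finally, test partner binding, since an exposed arginine may also contact another protein. Had you introduced cysteine, I would add a serine version to check for disulfide artifacts.

The evidence behind this explanation is thin, and labs report mixed outcomes, so let your titration decide whether it fits your helicase.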